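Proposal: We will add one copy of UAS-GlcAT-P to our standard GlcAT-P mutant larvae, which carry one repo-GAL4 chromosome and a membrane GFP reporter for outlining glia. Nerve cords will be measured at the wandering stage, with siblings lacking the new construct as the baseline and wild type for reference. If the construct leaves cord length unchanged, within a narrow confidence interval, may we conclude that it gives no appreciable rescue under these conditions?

Review: A null result against a laboratory's standard mutant made me check for cancellation. When the means of delivery does harm and only the treated group receives it, a real benefit can net out to nothing. This driver is capable of that. It is a lethal insertion in repo, and a single copy can add nearly half to the mutant's cord length, so matching a driverless mutant would not establish failure.

Your standard larvae, however, already carry the driver for imaging. The siblings share its chromosome, its copy number and the reporter, so no extra driver effect arrives with the construct to offset its benefit. The difference between these groups is the proper measure of rescue. Run the comparison as proposed, and if it comes out as described, draw that conclusion and quote the interval.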